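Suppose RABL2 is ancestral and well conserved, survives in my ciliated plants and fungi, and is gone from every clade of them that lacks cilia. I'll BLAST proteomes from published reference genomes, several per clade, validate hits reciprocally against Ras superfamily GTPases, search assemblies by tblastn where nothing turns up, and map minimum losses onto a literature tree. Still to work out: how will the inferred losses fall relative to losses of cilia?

I'm starting with an ancestral gene that is present in the ciliated lineages and absent from the others. If I allow one origin and no regain, each loss goes on the stem of the largest clade whose sampled members all lack it. Cilia follow the same rule, so matching distributions on the same tree should give matching losses.

Could assembly gaps inflate my count? A missing gene in a ciliated species would create a spurious loss, but reference assemblies usually contain the great majority of conserved genes, and tblastn should recover most that annotation missed. To invent a loss across a clade, the same locus would have to be missing from several independent assemblies. Even at a rough 5% miss rate per genome, three independent misses would occur about once in eight thousand cases. Shared assembly difficulties could raise that figure, but hardly enough to generate the overall pattern. Good conservation and reciprocal validation also make it unlikely that I would overlook RABL2 or mistake another Rab for it.

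I also wonder whether parsimony will merge separate events. If two neighbouring clades lost cilia independently and I sample no ciliated lineage that separates them, I'll infer a single loss. That could matter for the exact count in fungi, where some deep relationships are uncertain. However, it would merge the RABL2 losses in the same way, leaving the correspondence intact.

I therefore expect several independent RABL2 losses, falling on the same branches as the losses of cilia in these plants and fungi. For example, I'd expect loss in the ancestry of flowering plants and in the nonflagellated fungal lineages, with retention in the sampled plants with swimming sperm and in chytrids. That supports a ciliary function, although the counts are minima and I can't tell whether the gene or the cilium disappeared first along a shared branch.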